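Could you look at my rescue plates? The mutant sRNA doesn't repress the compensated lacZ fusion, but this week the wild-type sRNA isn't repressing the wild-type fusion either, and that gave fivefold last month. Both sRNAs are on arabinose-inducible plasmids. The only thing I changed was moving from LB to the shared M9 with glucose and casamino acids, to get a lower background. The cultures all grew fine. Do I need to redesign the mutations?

No, don't redesign yet. The glucose is almost certainly keeping your arabinose promoter off through catabolite repression, so neither sRNA is being made in useful amounts. The cells would still grow well, and with the wild-type control failing, these plates say nothing about the rescue.

Here is how I would repeat it:

1. Make M9 with 0.4% glycerol and 0.2% casamino acids, plus your antibiotics and any thiamine the strain needs. Check that the shared salts don't already contain glucose, and induce with 0.2% L-arabinose. Adding extra arabinose to the glucose medium won't reliably help.
2. First, or alongside the full experiment, test the wild-type pair and empty vector in LB, glucose M9 and glycerol M9, all with arabinose. Repression in LB and glycerol but not glucose confirms the diagnosis.
3. Test both fusions with empty vector, wild-type sRNA and mutant sRNA, using three colonies each. Grow the starters without glucose too, dilute about 1:100 into inducing medium, and harvest at an OD600 near 0.4 to 0.5. Expect slower growth on glycerol.
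4. Measure Miller units in liquid culture, because plate colour can hide a partial rescue. Compare each fusion with its own empty-vector control, since the compensatory change may alter basal expression.

Induce from the time of dilution, as β-galactosidase is stable and existing enzyme takes several doublings to dilute out.

If repression returns only in LB, check sRNA induction in glycerol by northern, or simply finish the experiment in LB, where you already had fivefold. Pelleting the cells and resuspending them in Z buffer removes the background colour from the broth. If LB fails too, make fresh arabinose and retransform from verified plasmids.

A successful rescue will show repression in both matched pairs and little in the mismatched ones. Redesign only becomes worthwhile if the wild-type pair works again, the mutant sRNA accumulates normally, and the compensated fusion still doesn't respond.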